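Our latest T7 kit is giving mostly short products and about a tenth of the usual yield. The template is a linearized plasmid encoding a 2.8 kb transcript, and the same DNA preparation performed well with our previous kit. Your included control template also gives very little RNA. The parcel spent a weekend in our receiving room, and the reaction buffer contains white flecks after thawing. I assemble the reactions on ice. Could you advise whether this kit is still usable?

Possibly, but test it once before relying on it. The failed control points away from your DNA and leaves two main suspects:

- Buffer components have precipitated, and assembling on ice lets spermidine precipitate the template too. Warm the buffer to 37°C for 5 to 10 minutes and vortex until clear. Assemble at room temperature, adding buffer after water and NTPs, and enzyme last.
- The warm weekend may have damaged the polymerase, which would mean replacing it.

Run the control this way for two hours at 37°C with fresh nuclease-free water, RNase inhibitor and 5 mM fresh DTT. If you have any old enzyme, test it alongside.

If yield and size recover, keep the kit. If the flecks persist or the control fails, request a replacement, quoting the lot number and delivery history.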